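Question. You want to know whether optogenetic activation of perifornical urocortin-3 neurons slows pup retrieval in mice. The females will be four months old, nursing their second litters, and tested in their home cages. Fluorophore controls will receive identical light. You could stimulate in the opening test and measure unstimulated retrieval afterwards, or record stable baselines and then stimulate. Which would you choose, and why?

Model answer. Heating by the laser is accounted for, because controls get the same light.

A subtler issue is that a baseline provides practice at the behaviour being measured. Practice can change an animal's susceptibility when it supplies an experience she has never had. In virgin females, one unstimulated meeting with pups can leave parenting resistant to this stimulation, probably through learning, and so hide an effect.

These females, however, are nursing their second litters. They already have weeks of experience, and there is no first encounter left to protect.

I would therefore record baselines first, which gives each mother a steady reference. I would repeat brief tests until retrieval latency is stable, stimulate under the same conditions, and compare the change with that in controls. The conclusion would apply to experienced mothers.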